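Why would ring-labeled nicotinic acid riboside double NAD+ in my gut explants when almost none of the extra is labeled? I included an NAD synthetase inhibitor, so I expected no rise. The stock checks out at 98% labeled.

My best bet is base exchange. BST1 (CD157), which is abundant in small intestine, can swap the labeled nicotinic acid on your riboside for unlabeled nicotinamide. The resulting unlabeled NR becomes NAD+ through NR kinase and NMNAT, bypassing NAD synthetase. Your compound would then supply the ribose while its ring label is stranded behind the inhibitor. BST1 has a low affinity for this riboside, so the route probably matters only when it builds up, as it may with your dose and inhibitor.

I would run these together, keeping the inhibitor present:

1. Give unlabeled riboside plus labeled nicotinamide, with about 100 nM FK866 to block ordinary salvage. Exchange predicts labeled NR and NAD+ that depend on adding the riboside. Ribose-labeled riboside is a good confirmation if you can get it.

2. Measure medium and tissue at about 30 minutes, two hours and your usual endpoint with the original tracer. Look for rising unlabeled NR and NMN alongside the labeled riboside, since free labeled nicotinic acid alone could be simple hydrolysis.

3. Include vehicle and inhibitor-only controls, plus riboside with FK866. Compare unlabeled and total NAD+ per milligram of tissue, because counting label misses this route. If FK866 abolishes the rise over its matched control, increased salvage or reduced NAD+ consumption becomes likelier.

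Also check the stock specifically for unlabeled NR and its potent reduced form, NRH, because 98% isotopic enrichment does not establish chemical purity. Inhibitor failure would give labeled NAD+, so raising that dose won't help. If the results support exchange, Bst1 knockout tissue is the cleanest way to identify the enzyme.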